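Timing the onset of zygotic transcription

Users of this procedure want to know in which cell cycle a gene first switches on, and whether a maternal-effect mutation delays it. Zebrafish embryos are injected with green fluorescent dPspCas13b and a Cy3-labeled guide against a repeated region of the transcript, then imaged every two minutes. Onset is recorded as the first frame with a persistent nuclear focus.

A poorly designed guide can make an active gene look late or silent.

1. Place Cy3 and any stabilizing nucleotides at the 5′ spacer end (3′ for RfxCas13d), because better contrast reveals faint early foci.
2. Leave the direct repeat unaltered, because the protein must recognize it and Cy3 there can abolish labeling.
3. Time onset from green foci, because Cy3 glows even when a guide is useless.
4. Check against unmodified guide and single-molecule FISH before comparing genotypes, because this design rule has had limited testing.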